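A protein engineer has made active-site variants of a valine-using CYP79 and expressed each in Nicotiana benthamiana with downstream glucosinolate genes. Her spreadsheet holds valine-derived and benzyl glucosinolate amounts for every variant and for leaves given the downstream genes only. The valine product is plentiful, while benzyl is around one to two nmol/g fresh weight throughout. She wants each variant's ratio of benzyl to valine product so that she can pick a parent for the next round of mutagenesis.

The right numerator follows from where the benzyl glucosinolate originates.

Without an added CYP79, the downstream enzymes make a small amount, B, presumably from host oximes. With a variant present, the measured mean is

M = E + H,

where E comes from the variant and H is what the host supplies in those same leaves.

Taking E = M − B requires H = B. Yet an active CYP79 can reduce host-derived product to undetectable levels, possibly through competition, though that cause is untested. Assuming only that the variant does not stimulate host production, we have 0 ≤ H ≤ B. Since E cannot be negative,

max(0, M − B) ≤ E ≤ M.

Subtraction thus returns the lowest possible answer. It can fall short by the whole background, however many replicates are averaged.

For a valine product V far above its own background, the desired ratio lies between max(0, M − B)/V and M/V, before sampling error. If M = 1.4, B = 1 and V = 40, that means 1% to 3.5%. If M = B, it runs from zero to 2.5%, so a variant that looks perfectly selective might have the greater side activity.

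This leads to the following procedure.

1. Run the variants beside a no-CYP79 control and an active enzyme that does not use phenylalanine, with identical downstream genes and strain doses.
2. List all products unsubtracted, with both controls and detection limits.
3. Subtract only if the controls show a stable background. Otherwise carry the intervals forward. The second control does not measure H for each variant, because suppression is sparsely documented and weaker variants may cause less.
4. Leave variants with overlapping intervals unranked, and compare their oxime formation in microsomes given each amino acid separately.
5. Retest the finalists with both aliphatic and aromatic core pathways before choosing a parent, because E and V also depend on the enzymes downstream.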